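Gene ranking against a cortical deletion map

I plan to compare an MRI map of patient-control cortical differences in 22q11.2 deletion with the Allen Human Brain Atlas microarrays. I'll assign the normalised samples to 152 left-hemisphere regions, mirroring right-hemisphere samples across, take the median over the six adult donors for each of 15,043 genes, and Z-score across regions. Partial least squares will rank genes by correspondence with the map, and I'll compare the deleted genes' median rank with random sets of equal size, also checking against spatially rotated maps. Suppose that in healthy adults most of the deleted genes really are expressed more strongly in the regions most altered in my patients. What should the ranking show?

Let's start with what the ranking measures. With expression Z-scored, each gene's weight on the first partial least squares component is proportional to its correlation with our map. Genes expressed more strongly in the most altered regions therefore move towards one end. Healthy donors suit this question, because our supposition concerns healthy expression.

Could one unusual brain distort that? We have only six, but taking the median means one extreme donor usually shifts a regional value only slightly. Sparsely sampled regions are less protected, although mirroring improves coverage. To overturn the result, that donor would have to shift many deleted genes against our map across many of the 152 regions. That is unlikely, and dropping each donor in turn will check it.

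We might also worry that smooth cortical gradients and co-expression make random gene sets too easy to beat. They can, which is why our rotated maps matter. They address whether the match exceeds chance spatial alignment, without changing the observed ranks.

So we should see the deleted genes concentrated towards the end representing high expression in the most altered cortex, with a median rank displaced from the random expectation of about 7,500. We need to orient the component against the map, remembering that greater alteration may be coded as negative. Some deleted genes will rank unremarkably, and many other genes will outrank them. A reasonably strong correspondence should also survive rotation, supporting a spatial association, though not identifying which genes cause the changes.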